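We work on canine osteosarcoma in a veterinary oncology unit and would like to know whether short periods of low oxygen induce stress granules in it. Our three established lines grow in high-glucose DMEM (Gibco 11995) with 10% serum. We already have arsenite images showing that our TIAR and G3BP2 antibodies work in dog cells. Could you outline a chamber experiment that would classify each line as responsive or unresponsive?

Order high-glucose DMEM with glutamine and without sodium pyruvate before you start. Your present formulation has 1 mM pyruvate, which can stop hypoxia from inducing granules, so a capable line could be labeled unresponsive despite good arsenite staining. This rests on sparse glioblastoma evidence, and the plan below checks whether it holds for dog cells.

1. An hour before exposure, rinse each line into its usual medium, pyruvate-free medium, or pyruvate-free medium with 1 mM restored. Keep 10% serum throughout, and duplicate everything for normoxia.
2. Aspirate half the medium, then gas for ten minutes with 95% nitrogen and 5% CO2 to get below 1% oxygen. Allow two hours altogether, gassing again halfway.
3. Fix on opening, as granules last only 15–30 minutes once oxygen returns.
4. Score cytoplasmic foci bearing both markers across about ten fields and at least 100 cells, in triplicate. Record the percentage positive and granules per positive cell.

Judge each line's capacity from the pyruvate-free pair. Report its behavior in growth medium separately, stating the pyruvate concentration.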